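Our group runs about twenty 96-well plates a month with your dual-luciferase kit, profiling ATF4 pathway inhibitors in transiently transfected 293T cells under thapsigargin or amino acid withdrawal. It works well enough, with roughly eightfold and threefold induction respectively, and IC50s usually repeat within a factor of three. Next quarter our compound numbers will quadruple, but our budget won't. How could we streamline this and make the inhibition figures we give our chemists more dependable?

Make a stable dual-reporter 293T line and move to 384-well plates. That removes transfection, probably your main source of variation, and fits four times the wells into similar reagent volumes. Allow six to eight weeks, and use an add-and-read glow reagent.

Screen at two concentrations under thapsigargin, which has the better window, then run ten-point duplicate curves and amino acid withdrawal only on hits. Meanwhile, transfect in bulk and freeze assay-ready aliquots.

Put unstressed controls, stressed controls and an ISRIB curve on every plate, requiring Z′ above 0.5. Calculate inhibition between those controls, and inspect Renilla separately, since stress and toxicity distort the ratio. Counterscreen hits against constitutive firefly luciferase.

Give your chemists geometric mean IC50s from three independent runs, with confidence intervals and maximum inhibition. With cysteine/methionine withdrawal at least, a weakly induced 5′UTR reporter can show complete inhibition while endogenous ATF4 only partly falls. Check ISRIB and a few leads by time-matched blots under each stress, and report protein inhibition separately.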